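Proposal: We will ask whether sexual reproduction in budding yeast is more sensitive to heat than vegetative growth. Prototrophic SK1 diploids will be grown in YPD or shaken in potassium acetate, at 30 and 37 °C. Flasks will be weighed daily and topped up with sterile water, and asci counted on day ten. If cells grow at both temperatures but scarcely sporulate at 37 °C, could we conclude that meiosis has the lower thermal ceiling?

Review: Evaporation is the obvious concern in a long, warm incubation, but replacing the lost water each day deals with it.

My concern is that a claim about what cells cannot do would rest on one way of culturing them. A procedure that serves well in mild conditions may fail near an extreme while the process under study remains possible. A successful control in mild conditions cannot expose this.

Here the procedure is shaken acetate, and the reassuring control is the 30 °C flask. Poor sporulation at 37 °C would lead you to set the ceiling too low, and perhaps to hunt for an intrinsic meiotic block that isn't there.

In fact, SK1's upper limit depends on the method. At 37 °C, expect fewer than one cell in ten to sporulate in liquid, but about nine in ten on plates, counting incomplete asci. The reason is unknown, and since the protocols also differ in pregrowth, adopt the whole plate procedure. Grow at least three colonies overnight at 30 °C in 5 mL YPD each, resuspend each pellet in 450 µL water, and spread 150 µL per acetate sporulation plate. Incubate for ten days at both temperatures, and tally four-spored asci separately. Describe any failure confined to flasks as a limit of the liquid protocol.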